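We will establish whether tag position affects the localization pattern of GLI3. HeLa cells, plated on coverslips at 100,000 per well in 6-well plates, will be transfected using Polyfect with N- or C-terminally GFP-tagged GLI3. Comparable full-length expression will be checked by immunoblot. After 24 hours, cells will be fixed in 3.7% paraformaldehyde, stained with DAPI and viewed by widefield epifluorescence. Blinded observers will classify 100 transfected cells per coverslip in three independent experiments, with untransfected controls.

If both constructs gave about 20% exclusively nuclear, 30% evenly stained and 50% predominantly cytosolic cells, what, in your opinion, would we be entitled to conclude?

The natural reading is that moving GFP from one end of GLI3 to the other makes no detectable difference to its distribution. Both constructs give the same mixture of patterns, with blinded scoring, three independent experiments and a check for comparable full-length expression.

Widefield imaging does collect light from cytoplasm above and below the nucleus, which could make some cytosolic cells look evenly stained. To undo the conclusion, however, that haze would have to be strong enough to make different distributions look alike. Adherent HeLa cells are fairly flat, with only a thin layer of cytoplasm over a nucleus several micrometres thick, and DAPI marks its boundary. The results themselves show adequate contrast, since half the cells are recognizably cytosolic and a fifth are exclusively nuclear, a pattern that cytoplasmic haze could not produce. Any remaining misclassification of borderline cells would apply to both constructs. It might nudge the absolute percentages, but a tag that drove GLI3 substantially into or out of the nucleus would still move cells between these broad classes. Confocal imaging is therefore unnecessary for this comparison.

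With about 300 cells per construct, counting uncertainty on the difference in any category is roughly six to eight percentage points at 95% confidence, and somewhat more if experiments vary. A shift of a few points could pass unnoticed, but a major redistribution would be evident.

The straightforward reading holds. You would be entitled to conclude that tag position does not appreciably affect the localization pattern of GFP-tagged GLI3 in HeLa cells at 24 hours, with either fusion appearing exclusively nuclear in about 20% of cells, evenly distributed in 30% and predominantly cytosolic in 50%.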